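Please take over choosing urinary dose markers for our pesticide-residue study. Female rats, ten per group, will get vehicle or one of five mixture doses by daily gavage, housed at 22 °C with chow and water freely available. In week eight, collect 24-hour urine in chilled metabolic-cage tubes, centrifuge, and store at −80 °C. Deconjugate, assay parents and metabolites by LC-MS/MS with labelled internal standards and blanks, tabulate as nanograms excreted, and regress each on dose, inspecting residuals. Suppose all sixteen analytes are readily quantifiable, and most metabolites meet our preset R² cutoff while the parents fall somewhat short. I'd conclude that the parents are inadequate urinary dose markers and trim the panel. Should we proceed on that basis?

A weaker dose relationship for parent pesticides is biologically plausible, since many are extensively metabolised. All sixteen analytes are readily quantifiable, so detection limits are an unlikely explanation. Labelled standards should correct ion suppression, and residuals should reveal curvature. The quantity being regressed, however, is a measured concentration multiplied by a collected volume. Does that multiplication help parents and metabolites equally?

It removes scatter when concentration falls in proportion as urine volume rises, as may hold for a polar metabolite that the kidney excretes regardless of water flow. Parent pesticides are usually more lipophilic and can diffuse back across the tubule, so their urinary concentration may follow plasma levels and depend little on flow. Multiplying by volume would then add each rat's drinking habits to the result, along with error from urine left on the funnel. Uniform housing and a full day's collection should already smooth out much of the dilution, leaving little to gain in return. This need not apply to every parent, but they fall only somewhat short, and a little added noise could decide which side of the cutoff they land on.

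The study can proceed, but trimming should wait for one reanalysis that needs no new samples. Regress all sixteen analytes on dose as measured concentration as well as nanograms, in the same rats, and bootstrap within dose groups to judge each difference in R². Keep concentration unless amount is convincingly better, and drop a parent only if it misses the cutoff both ways.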